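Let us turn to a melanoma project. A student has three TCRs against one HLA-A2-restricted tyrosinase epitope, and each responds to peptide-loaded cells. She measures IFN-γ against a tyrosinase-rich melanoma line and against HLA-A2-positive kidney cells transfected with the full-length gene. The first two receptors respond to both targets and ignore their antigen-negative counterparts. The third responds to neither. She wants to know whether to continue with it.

Ordinarily we discard the silent receptor, a habit that misleads when our only target displays too little of the epitope. Sparse antigen or an unfavorable cell background can then make a useful TCR look dead. But look at what she plated. She has two unrelated backgrounds, including a target with abundant antigen, and both specifically activate other receptors against this exact epitope. Presentation is established, so the shortfall belongs to the third TCR. She should set it aside, with no further screening, and get on with comparing the remaining two.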